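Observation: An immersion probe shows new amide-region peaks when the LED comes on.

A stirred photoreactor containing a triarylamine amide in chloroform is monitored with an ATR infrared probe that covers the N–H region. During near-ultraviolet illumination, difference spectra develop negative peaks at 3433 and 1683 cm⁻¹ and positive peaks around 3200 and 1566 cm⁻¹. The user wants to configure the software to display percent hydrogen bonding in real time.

Likely cause: This pattern points to photo-oxidation. Although the positive peaks resemble N–H and C=O bands shifted by bonding, they match radical cations and their mixed-valence aggregates. Ordinary stacks appear near 3290 and 1655 cm⁻¹. Each radical can apparently affect several neutral neighbours, so slight oxidation produces large losses that subtracting the radical percentage cannot repair.

Action: Label the display "maximum bonded fraction". Calculate it from full spectra as 1 − A/(cℓε), where A is free N–H area, c is total concentration, ℓ is effective path length and ε is integrated absorptivity, calibrated on this probe with dissociated neutral compound. Only readings taken before illumination count as estimates. Exclude the 3200 cm⁻¹ feature from bonded N–H integrals.

Verification: The assignments have a narrow evidence base, so overlay normalised traces of N–H loss, 1566 cm⁻¹ growth, 820 nm absorption and promptly measured EPR intensity. Matching curves mean oxidation may explain the loss. Report light-driven assembly only when both stack bands exceed those in an equally aged, equally warmed dark batch and scattering agrees.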